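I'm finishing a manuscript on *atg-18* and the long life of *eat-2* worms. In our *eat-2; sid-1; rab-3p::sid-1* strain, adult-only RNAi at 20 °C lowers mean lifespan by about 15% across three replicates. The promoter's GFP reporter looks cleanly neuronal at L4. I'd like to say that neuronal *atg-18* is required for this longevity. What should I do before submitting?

Check whether RNAi works in your strain's intestine once the animals are old. Expression from *rab-3* can appear there around adult day 5, which L4 images would miss, and gut autophagy knockdown could plausibly explain your whole effect. Evidence is limited to a few lines, so cross in an intestinal fluorescent reporter and measure its silencing on days 5, 10 and later against unrescued and RNAi-competent worms. Also test lifespan with intestinal *atg-18* knockdown through *nhx-2p::rde-1* rescue. Unless you can exclude the gut, write that the requirement lies in neurons, intestine or both.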